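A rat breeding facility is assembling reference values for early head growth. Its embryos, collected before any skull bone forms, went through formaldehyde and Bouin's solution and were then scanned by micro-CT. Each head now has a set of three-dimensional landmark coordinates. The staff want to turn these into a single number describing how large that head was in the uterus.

Begin with centroid size, C = √(Σd²), where each d is a landmark's distance from the centroid. If fixation multiplies every distance by r, the scanner sees √(Σr²d²) = rC. Hence fresh size equals measured size divided by r. No cube root arises because C is already a length. Averaging more embryos cannot remove r, since they all share the bias.

The answer therefore depends chiefly on choosing r for the fixative. For day 10.5 mouse heads given overnight 4% formaldehyde and 3.5 hours of Bouin's, use 0.735. Dividing by it adds about 36%, so a conventional 10–20% allowance is too small. Formaldehyde–glutaraldehyde mixtures cost only about 2–8% of linear size.

The derivation assumes equal contraction along all axes. It cannot undo distortion, which scanning in air can cause even when size is well preserved.

For rats, treat 0.735 as provisional, since its support is thin and findings vary among laboratories. Photograph fresh embryos submerged, repeat in the same pose after processing, and calculate r as processed mean size over fresh mean size. Publish r with the measured and rounded corrected values.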